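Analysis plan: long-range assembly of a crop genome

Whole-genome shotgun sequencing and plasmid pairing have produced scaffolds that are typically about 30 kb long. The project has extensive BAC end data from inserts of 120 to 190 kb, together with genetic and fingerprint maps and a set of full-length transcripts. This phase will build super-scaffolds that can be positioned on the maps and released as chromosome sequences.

Intermediate-range joining is a required first stage. At these lengths, BAC mates land four to six scaffolds apart. Regardless of their abundance, they can sort neighbors into different chains that cover the same territory and exaggerate its size.

1. Obtain a separately built assembly of a close cultivar or subspecies, and verify collinearity with the genetic map. A fragmentary one is acceptable, as its breakpoints will largely differ.
2. Align it to ours, filter hits according to single-copy divergence, and chain them into unique anchors by dynamic programming, with small gaps allowed.
3. Connect scaffolds that anchor successively within one of its scaffolds. Transfer arrangement, strand and estimated spacing, but no sequence. If no relative qualifies, make these connections with 40 kb fosmid ends.
4. Add BAC libraries in ascending insert size, and then apply the maps.

Every connection needs at least two supporting observations. Since this strategy has had limited testing, review marker order, transcript continuity and unplaced gene content. Treat a span far above the size estimated from original scaffolds plus unassembled reads as probable interleaving.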